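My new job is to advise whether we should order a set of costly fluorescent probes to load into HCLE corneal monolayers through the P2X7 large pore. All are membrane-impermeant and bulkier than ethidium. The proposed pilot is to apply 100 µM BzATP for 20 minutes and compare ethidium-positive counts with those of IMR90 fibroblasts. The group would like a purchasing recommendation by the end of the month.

The purchase depends on something bigger than ethidium getting in, and the pilot never asks that. Worse, it will look encouraging. With this treatment, HCLE monolayers give about the same ethidium-positive fraction as fibroblasts. Yet their uptake lags, and TO-PRO-3, a larger dye that enters most fibroblasts, can't be detected in the attached cells. So I need TO-PRO-3 in the pilot, and I need timing.

I'll plate both lines, keeping the two dyes in different wells. Each pairing gets vehicle, BzATP alone, and BzATP with a selective P2X7 antagonist. I'll hold the plate at 37°C and 5% CO2, add the 100 µM agonist, and film the full 20 minutes. From each movie I want the time of first uptake and the percentage of cells stained. I must leave out shedding cells, whose TO-PRO-3 uptake could pass for successful loading.

I'll read the fibroblasts first. Without antagonist-sensitive uptake of both dyes there, I have an assay to repair. If HCLE shows that pattern as well, I have support for the canonical pore. Any uptake that the antagonist fails to reduce, I won't ascribe to P2X7.

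I expect ethidium only. In that case I'll extend or strengthen the stimulation, with the same controls to expose nonspecific staining. Perhaps slow TO-PRO-3 entry will show up. Whichever way that goes, it won't tell me why the dyes differ, and seeing nothing won't eliminate rare pores. Some apical cells in stratified cultures do admit a little TO-PRO-3 under flow with slightly longer stimulation, so a change of culture format would call for a fresh test.

If both dyes enter and the antagonist reduces both, I'll recommend buying one probe to try under those conditions. If only ethidium enters, my memo will say that TO-PRO-3 entry was undetectable in our setup, leave the pore question open, and recommend holding the order.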